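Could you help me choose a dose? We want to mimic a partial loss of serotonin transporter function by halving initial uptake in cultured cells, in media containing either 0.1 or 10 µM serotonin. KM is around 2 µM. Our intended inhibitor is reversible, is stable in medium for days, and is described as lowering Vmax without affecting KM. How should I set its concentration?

Drug breakdown is what people usually ask about, and your compound's stability takes care of that. Notice, though, that you need equal inhibition at two very different workloads. A working protein occupies different conformations from a resting one, and drugs often bind those unequally.

Your low-serotonin transporters will mostly face outward, whereas the high-serotonin ones will linger facing inward. If the drug prefers the latter, it could be about threefold more potent there. A dose that halves uptake in one medium would then remove roughly three-quarters in the other, and you might credit the consequences to biology.

The description doesn't exclude this, because an "unaffected" KM is often too imprecise to reveal an uncompetitive component. Before treating the drug as noncompetitive, titrate it fully at 0.1, 2 and 10 µM serotonin on the same day. Use your experimental medium and preincubation, and stay within linear uptake. Compare the IC50 values, and if they differ, give each medium its own dose.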